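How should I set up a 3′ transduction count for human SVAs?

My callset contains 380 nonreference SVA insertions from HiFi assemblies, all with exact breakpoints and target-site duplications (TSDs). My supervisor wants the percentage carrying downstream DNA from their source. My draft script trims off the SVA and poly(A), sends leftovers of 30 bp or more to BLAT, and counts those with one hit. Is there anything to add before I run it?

Remove the length filter and compare the small leftovers directly with possible parent elements. A real transduction may be only about 9 bp, often consisting of the parent's TSD. BLAT cannot place that genome-wide, but a restricted comparison can.

Shortlist parents from references and your callset using subfamily and shared variants. Align the entire insertion to each parent plus its flanks. Make the call if the leftover matches what directly follows the parent's tail, beginning with its TSD, which is distinct from the new insertion's TSD. Lone substitutions in poly(A) don't qualify, and unmatched leftovers stay unresolved.

Your one-hit rule also loses events, because reference SVAs may carry the same transduced DNA. Set aside hits that end in a poly(A) tail or sit with an SVA between one pair of TSDs. Look for the remaining locus, usually shared with chimpanzee. Keep repeat masking off.

For k bases and N candidate parents, expect roughly N/4^k chance matches. A-rich sequence does worse, so use unrelated SVA flanks as a control. Show your supervisor percentages both including and excluding short calls.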